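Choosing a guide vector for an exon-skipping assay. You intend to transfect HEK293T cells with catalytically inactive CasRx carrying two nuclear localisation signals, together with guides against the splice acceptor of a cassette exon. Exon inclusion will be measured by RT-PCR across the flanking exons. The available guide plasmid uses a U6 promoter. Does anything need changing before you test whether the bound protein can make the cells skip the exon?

No change is needed. Guide promoter choice becomes a problem when Cas13 has to act in the cytosol of human cells. There, U6 guides give weaker knockdown, miRNA-site shielding and translation blocking than guides from a modified U1 cassette. For CasRx, the U6 transcripts stay mostly in the nucleus even when the protein is cytosolic.

Your protein carries nuclear localisation signals, and its target is pre-mRNA undergoing splicing. Guide, protein and target therefore already occupy one compartment. A cassette that sends guides to the cytosol would solve nothing here.

1. Clone the splice-acceptor spacers into the existing U6 plasmid.
2. Prepare a non-targeting guide in the same backbone.
3. Transfect each with equal amounts of the nuclear, inactive CasRx plasmid, in replicate.
4. Compare the proportion of skipped product with that in the control.

If skipping is weak, confirm that the protein is expressed and try spacers at other positions around the splice sites. Keep U6 throughout, and take forward the guide that shifts splicing most.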